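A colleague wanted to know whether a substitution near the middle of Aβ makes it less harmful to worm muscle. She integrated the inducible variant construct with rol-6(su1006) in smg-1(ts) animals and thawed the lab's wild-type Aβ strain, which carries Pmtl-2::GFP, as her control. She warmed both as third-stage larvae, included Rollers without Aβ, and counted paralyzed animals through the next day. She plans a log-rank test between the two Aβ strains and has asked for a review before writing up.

The planned test could declare the substitution protective even if it does nothing. One might suppose that rolling worms are already impaired and would succumb sooner, making any delay more convincing. In fact, Rollers become paralyzed later than intestinal GFP strains with the same construct. A log-rank test cannot separate that delay from the variant's effect. Nor can her Aβ-free Rollers, which say nothing about when Aβ paralysis should begin.

The essential repair is a different control, followed by a fresh assay.

1. She should obtain a strain expressing wild-type Aβ with rol-6(su1006) in the same smg-1 background.
2. She should establish the scoring window for each marker in a pilot, shifting synchronized third-stage larvae from 16°C to 25°C. Counts begin 12 to 18 hours later, nearer 12 for GFP animals, and continue at two-hour intervals.
3. Each genotype needs three populations, together exceeding 100 worms, in each of at least three assays.
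4. From plots of the fraction not paralyzed, she should read the halfway time, T50, and report T50(variant Roller) minus T50(wild-type Aβ Roller) within each assay.
5. If she keeps the GFP strain, she can subtract its T50 from that of the wild-type Aβ Roller. The answer should be positive, but it describes only that pair and is no general correction.
6. She should measure Aβ by immunoblot at about 24 hours, summing monomer and oligomers across each lane relative to loading, because reduced expression also postpones paralysis.
7. Where feasible, she should build the variant with GFP and see whether its effect keeps its direction against the GFP control.

Why Rollers lag is unknown. The observation comes from a handful of strains in one laboratory, and copy number or integration site may play a part. Even so, her present design cannot support a claim of protection.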